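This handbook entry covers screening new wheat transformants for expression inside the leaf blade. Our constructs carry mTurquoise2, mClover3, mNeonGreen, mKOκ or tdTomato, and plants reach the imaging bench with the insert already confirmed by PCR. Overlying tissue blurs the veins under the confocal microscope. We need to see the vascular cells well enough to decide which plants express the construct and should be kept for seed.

1. **Look up the exact protein and choose its preparation.** A single short fixation for everything can let the signal vanish in ClearSee, so good plants get discarded. Give mClover3 both surface scraping and three hours of fixation. Give mTurquoise2, mKOκ and tdTomato 1.5 hours. Take mNeonGreen to step 8, because neither scraping nor fixing overnight protects it adequately.

2. **Try the preparation on a known positive.** These conditions rest on qualitative evidence from rice and need confirming in wheat. Image live scraped, just fixed and cleared portions of one leaf at the same depth and settings. Process wild type alongside, remembering that it shows only background. If shallow cells lose brightness, revise the scraping and fixation.

3. **Scrape mClover3 leaves before fixing.** Pass a sharp razor over the wet adaxial surface two or three times, which probably helps fixative enter. Confirm that the target cells are intact, and work quickly if wounding could affect expression.

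4. **Cut 5 mm lengths into fixative.** Use 4% formaldehyde freshly prepared from paraformaldehyde, with 0.1% Silwet L-77 to wet the waxy surface.

5. **Hold under vacuum at room temperature for the full time.** Vent and reapply five times at the outset and every 15 minutes thereafter to aid infiltration. Sunken pieces may still be underfixed.

6. **Rinse twice in phosphate-buffered saline.** Allow one minute per rinse to remove excess fixative.

7. **Clear with gentle shaking at room temperature.** ClearSee contains 10% xylitol, 15% sodium deoxycholate and 25% urea (all w/v). Renew it every one to three days. Budget four days for young blades and up to four weeks for older ones, which clear slowly.

8. **Screen mNeonGreen alive.** Scrape about 4 cm of blade, place it in the saline, and mount the scraped side facing the objective. This improves the view without clearing, although more deep autofluorescence remains.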